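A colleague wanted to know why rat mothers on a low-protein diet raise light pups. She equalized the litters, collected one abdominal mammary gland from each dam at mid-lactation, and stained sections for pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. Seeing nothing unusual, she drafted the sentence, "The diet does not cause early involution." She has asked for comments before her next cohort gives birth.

The sentence claims more than the sampling allows. The pups depend on all the suckled glands, and only one was examined. In mice, thoracic #3 glands can involute early while the same mother's routinely collected #4 glands retain normal markers. That evidence is narrow, and rats have six pairs instead of five, so the pattern needs checking directly in her animals.

For now, she should write, "Involution was not detected in the abdominal gland."

In the next cohort, she should record teat use and photograph every pair before dissection. Most importantly, she should collect a defined thoracic pair alongside the abdominal pair from every dam and analyze both fully. Any abnormal gland should also be kept, with a matching control.

Each position needs its own weight, alveolar assessment, nuclear count and all four stains. She should compare diets within positions, using dams as replicates, and look for alveolar loss with increased pSTAT3 and cell death and decreased pSTAT5. The teat records will help her judge whether a regressed gland was simply abandoned.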